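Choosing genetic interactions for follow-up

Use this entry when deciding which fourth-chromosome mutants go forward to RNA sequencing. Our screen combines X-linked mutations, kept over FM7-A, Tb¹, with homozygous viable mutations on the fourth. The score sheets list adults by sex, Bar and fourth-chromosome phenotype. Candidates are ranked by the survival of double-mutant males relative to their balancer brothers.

1. Suspend rankings based on FM7-A brothers. This balancer is an X;4 translocation, so Mendelian expectations for either chromosome are unreliable.
2. Disregard missing balancer males homozygous for a mutant fourth. They die regardless of the mutation, because they lack the unmarked fourth holding the balancer's rDNA and essential X tip.
3. Rebalance over FM7c, then make the mutant fourth homozygous. This removes the translocated fourth, which otherwise lingers unseen.
4. Recount using the rebuilt stocks before ordering sequencing, since rankings need a viable reference class.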